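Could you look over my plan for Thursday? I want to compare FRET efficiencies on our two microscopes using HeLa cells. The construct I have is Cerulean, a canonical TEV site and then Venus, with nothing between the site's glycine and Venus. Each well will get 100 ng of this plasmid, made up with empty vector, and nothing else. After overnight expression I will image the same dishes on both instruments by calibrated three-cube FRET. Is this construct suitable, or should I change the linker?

The usual approach is to use such a construct as it is, and its flaw appears when an experiment depends on TEV protease cutting it inside cells. In HeLa cells, a canonical site directly before Venus is only partly cleaved after overnight co-expression with the protease. Those experiments call for FLAG directly after the P1′ glycine.

Your wells receive only the reporter and empty vector, and HeLa cells make no TEV protease of their own. The site is simply part of a linker holding two fluorophores together. How readily it could be cut has no bearing on your comparison, so the usual approach is right.

Transfect as planned and incubate overnight at 37°C in 5% CO2. Replate on collagen-coated glass two hours before imaging. On each microscope, apply that instrument's three-cube calibration and calculate FRET efficiency per cell. You should see the steady FRET of an intact fusion, with a donor-to-acceptor ratio near one.

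Keep the linker you have, and compare the two instruments' efficiency distributions on Thursday.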